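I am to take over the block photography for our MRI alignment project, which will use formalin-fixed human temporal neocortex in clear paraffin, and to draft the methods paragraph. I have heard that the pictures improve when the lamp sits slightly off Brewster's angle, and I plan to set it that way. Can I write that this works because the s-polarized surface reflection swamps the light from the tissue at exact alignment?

I can only offer that as a candidate, since moving the lamp might simply divert everyday glare, with Brewster's angle playing no special part. What I can state is that exact alignment gives weak contrast and prominent vertical stripes, while a slight offset improves contrast and reverses gray and white matter brightness. I'll keep the polarizer, raise the lamp a few degrees, and stop before buried tissue shows, tolerating the leftover stripes. My paragraph will describe that adjustment and its effect, and leave out the word "because".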